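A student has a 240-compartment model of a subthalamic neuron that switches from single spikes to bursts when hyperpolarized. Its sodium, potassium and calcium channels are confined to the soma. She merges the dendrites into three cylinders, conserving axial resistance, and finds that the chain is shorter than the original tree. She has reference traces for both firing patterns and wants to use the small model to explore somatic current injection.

**When would a shorter dendrite threaten a firing pattern?**

It would when that pattern depends on separate somatic and dendritic spike generators. Bringing them closer can remove tonic firing in Purkinje models or bursting in pyramidal models. A long, thin, active connecting compartment is then used to restore their separation.

**Does her model need that compartment?**

It does not. Every spike-producing channel is somatic, so the dendrites only provide an electrical load. She should keep the conventional chain, attached straight to the unchanged soma, with each cylinder having radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ for merged branches of radius rᵢ and length lᵢ.

**How should she finish?**

She should restore the lost membrane load by multiplying dendritic specific capacitance and leak density by the ratio of original to reduced dendritic area. She should then compare input resistance, charging time, single spiking and bursting with the detailed model, including the holding current at which the pattern switches. If these agree, she can begin her injections.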